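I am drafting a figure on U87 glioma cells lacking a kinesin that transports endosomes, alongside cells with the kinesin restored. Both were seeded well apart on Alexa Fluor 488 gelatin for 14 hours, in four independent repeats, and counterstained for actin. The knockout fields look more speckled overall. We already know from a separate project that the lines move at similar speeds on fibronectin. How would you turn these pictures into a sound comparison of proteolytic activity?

Start by finding out where the speckles lie. Those away from cells may reflect secreted vesicles carrying protease, and they can show a much bigger difference than those below cells. One overall score would understate it.

Code the files, draw filled cell masks from actin, and count speckles on either side of the boundary. Give the figure three panels: the percentage of cells with speckles below them, those speckles per degrading cell, and exterior speckles per unit of unmasked area. Check that cell densities are comparable and that exterior counts exceed those on gelatin incubated without cells.

Your fibronectin data cannot settle whether the speckles are trails, because relative speeds can change with the substrate. Repeat the tracking on your assay gelatin for the full 14 hours. If the knockout is no faster, covering more ground is an improbable cause, though it might still leave more holes along each path.

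To support secretion, stain exterior speckles for your candidate protease and CD63, blot pelleted vesicles for both, and redo all three panels after knocking down the protease.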